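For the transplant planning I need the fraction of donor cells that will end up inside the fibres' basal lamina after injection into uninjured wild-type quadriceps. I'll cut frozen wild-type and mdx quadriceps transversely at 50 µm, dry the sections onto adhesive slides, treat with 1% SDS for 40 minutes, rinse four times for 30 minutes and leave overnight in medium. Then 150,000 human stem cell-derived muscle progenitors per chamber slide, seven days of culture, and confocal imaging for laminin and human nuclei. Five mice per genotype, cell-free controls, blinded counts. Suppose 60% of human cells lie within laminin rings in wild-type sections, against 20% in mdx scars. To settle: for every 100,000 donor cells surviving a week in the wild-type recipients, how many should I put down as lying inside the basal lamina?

Let's draw how a cell gets inside a laminin ring. Transverse cutting opens every fibre, and SDS empties it, leaving shallow open wells. A cell settling from above drops in without crossing any basal lamina. Since fibre interiors occupy most of the section, 60% could arise from geometry alone, and 20% in scars could simply reflect fewer openings.

Now we draw the recipient. Each basal lamina is a closed sleeve filled by a living fibre. Injected cells land between sleeves and must cross that barrier, or enter where the needle has torn it. Uninjured muscle offers little regeneration to recruit them. Drying and detergent may also alter adhesion, but even perfectly preserved matrix would leave this difference in access.

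So we shouldn't put down 60,000, and these sections provide no conversion factor. We expect most survivors to remain interstitial, near the injection track. If we need a placeholder, a few thousand or fewer per 100,000 is a rough guess. The actual figure requires a pilot injection into uninjured, immunodeficient or immunosuppressed recipients, scoring human nuclei against laminin and a sarcolemmal marker at day seven.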